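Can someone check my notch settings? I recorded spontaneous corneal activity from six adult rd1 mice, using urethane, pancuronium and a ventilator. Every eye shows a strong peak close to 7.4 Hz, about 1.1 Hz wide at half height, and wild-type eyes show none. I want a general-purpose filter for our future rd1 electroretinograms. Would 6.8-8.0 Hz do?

That notch would probably miss most of the rhythm once you stopped using urethane. The drug both slows and sharpens the oscillation, so agreement among your mice does not validate the settings. Under ketamine/xylazine, expect 10-15 Hz, as in excised retina, with a width near 5 Hz. Your ventilator and pancuronium are not the cause.

Repeat the measurement with intraperitoneal ketamine at 87.5 mg/kg and xylazine at 10 mg/kg, topping up with 10% ketamine doses before the hour ends. You can let rd1 mice breathe unaided and skip paralysis. Don't add diazepam, which suppresses the rhythm, or substitute isoflurane, which also enhances GABA-A signalling.

Average clean five-second spectra per eye, then fit an aperiodic background and Gaussians to log power. Put the notch at the median centre. Start with the median width (2.355 standard deviations) and extend it to cover the spread of centres. You will probably land near 11-13 Hz, with at least 5 Hz of bandwidth.

Keep it adjustable, since the supporting data are few and none come from awake mice.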